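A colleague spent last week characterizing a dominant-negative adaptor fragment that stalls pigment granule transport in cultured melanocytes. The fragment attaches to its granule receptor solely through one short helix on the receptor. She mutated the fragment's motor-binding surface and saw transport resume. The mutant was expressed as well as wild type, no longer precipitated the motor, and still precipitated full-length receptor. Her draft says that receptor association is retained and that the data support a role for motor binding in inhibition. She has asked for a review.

A co-immunoprecipitation can stay positive as long as one adequate contact survives. When a target offers two binding sites, a mutant can therefore lose one unnoticed, and each must be tested with the other removed. This receptor offers only one helix, so no second contact could be sustaining the signal. Her full-length control is the right one, and with matched expression and loss of motor binding it supports her reading. She should keep the conclusion as drafted and show the inputs beside the pull-downs, without claiming that affinity is unchanged.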